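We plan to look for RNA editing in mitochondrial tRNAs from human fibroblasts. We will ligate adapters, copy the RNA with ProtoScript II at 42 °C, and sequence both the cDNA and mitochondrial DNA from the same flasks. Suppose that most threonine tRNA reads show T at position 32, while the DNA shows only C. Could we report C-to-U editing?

Most people would ask about a mitochondrial DNA variant, but your matched DNA would exclude that.

My concern is that you are trusting a copying step on a template unlike those that earned it its reputation. Accuracy on ordinary material need not carry over to chemically altered material, where an enzyme may neither copy correctly nor halt.

Position 32 of this tRNA carries N3-methylcytidine, or m³C. You might expect an M-MuLV derivative to stall there, leaving only faithful copies among the long reads. Instead, it can give about three-quarters mismatches at this site, mainly C-to-T, so you would be reporting methylation as editing.

For unknown reasons, ProtoScript II reads through m³C with strong misincorporation, rivalling even error-prone HIV-1 RT. To interpret your T calls, treat about two-thirds of the ligated RNA with the demethylase AlkB D135S for two hours at 25 °C, and split the rest into untreated replicates. Copy them all in the supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and 16 hours at 35 °C. A real U would survive treatment, whereas the m³C signal should fall almost to zero.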